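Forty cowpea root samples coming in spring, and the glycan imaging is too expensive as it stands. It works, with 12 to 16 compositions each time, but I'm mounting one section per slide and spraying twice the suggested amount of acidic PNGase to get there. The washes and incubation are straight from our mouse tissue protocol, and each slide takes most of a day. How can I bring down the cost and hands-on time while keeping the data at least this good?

Your biggest saving is putting more sections on each slide, because the sprayer uses enzyme by area and most of yours is landing on glass.

1. Embed six to ten roots per block, or mount their sections close together, about 2 to 3 mm apart. Forty samples in duplicate then fit on roughly ten slides. Mix treatments across slides and include a reference root on each.
2. Spray only the occupied area plus a small margin, and run slides together so that you pay for the priming volume once.
3. Check the digestion pH. A mouse protocol was probably designed for PNGase F, and its water exchange after retrieval, or a neutral or alkaline buffer, could be why you need double enzyme. PNGase H+ works best near pH 2.6, so try drying slides straight from pH 3 citraconic retrieval buffer. This doesn't help in every lab, so check it against a rinsed slide. Use your supplier's acidic conditions for the spray, then compare half, normal and double doses on serial sections.
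4. Test dropping any chloroform or Carnoy's washes, which mainly remove animal lipids. Keep the fixation, dewaxing, rehydration to water and retrieval for paraffin sections.
5. Process slides in racks, and queue acquisitions overnight over tissue only.

Before spring, run the new version beside the old on three roots, checking the weakest glycans and image sharpness as well as the count. If less enzyme loses peaks, try a longer incubation or keep the double dose, since sharing slides alone should cut enzyme per sample severalfold.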